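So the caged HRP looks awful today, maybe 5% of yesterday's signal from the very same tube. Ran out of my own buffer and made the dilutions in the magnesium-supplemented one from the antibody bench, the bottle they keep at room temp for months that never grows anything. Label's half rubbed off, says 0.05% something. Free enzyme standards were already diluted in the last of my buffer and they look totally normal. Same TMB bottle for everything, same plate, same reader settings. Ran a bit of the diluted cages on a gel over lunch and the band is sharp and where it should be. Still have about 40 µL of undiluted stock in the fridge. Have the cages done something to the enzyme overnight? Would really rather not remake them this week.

Your cages are probably fine. That 0.05% is almost certainly sodium azide, a common antibody buffer preservative that inhibits HRP. Only the cages got that buffer, which explains the normal standards, and azide wouldn't change the gel band.

1. Make fresh, azide-free buffer with your usual magnesium concentration.
2. Dilute 1 to 2 µL of the fridge stock into it, and make a matching dilution in the borrowed buffer.
3. Dilute free HRP into both buffers too, and run all four with TMB on one plate.

If both samples are weak only in the borrowed buffer, you have your answer, whatever the preservative turns out to be. Carry on from the stock with no need to remake anything.

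I'd discard today's dilutions. If you need the material, several washes into fresh buffer on a 100 kDa filter may recover it, because inhibition is largely reversible until azide and peroxide are present together. Recheck activity before trusting it.

In the less likely event that the cages stay weak in fresh buffer, mix the stock gently and retry in low-binding tubes, then compare its gel band intensity with yesterday's, if available, to check for material loss.

Ask the antibody bench to relabel that bottle, and keep your own buffer filtered and refrigerated without azide.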